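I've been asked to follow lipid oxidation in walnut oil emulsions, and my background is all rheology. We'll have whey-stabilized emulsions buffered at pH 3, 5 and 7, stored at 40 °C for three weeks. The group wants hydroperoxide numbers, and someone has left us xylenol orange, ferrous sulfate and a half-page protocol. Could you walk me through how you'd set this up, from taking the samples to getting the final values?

I'd extract the oil and use the methanol-based FOX2 assay, avoiding interference from whey and buffers. Store triplicate vials per pH and time point in darkness, with equal headspace and a preservative. Sample on days 0, 1, 3, 7, 14 and 21.

Vortex 0.3 mL emulsion with 1.5 mL isooctane/isopropanol (3:1) and centrifuge. Dry a measured portion of the upper layer under nitrogen and redissolve in isopropanol. Mix 50 µL with 950 µL fresh reagent (100 µM xylenol orange, 250 µM ferrous sulfate, 25 mM sulfuric acid and 4 mM BHT in 90% methanol). Read at 560 nm after 30 minutes against 0 to 200 µM cumene hydroperoxide, diluting as needed.

Report mmol/kg oil, weighing a dried extract because recovery can vary with pH. Practise on fresh emulsion first.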